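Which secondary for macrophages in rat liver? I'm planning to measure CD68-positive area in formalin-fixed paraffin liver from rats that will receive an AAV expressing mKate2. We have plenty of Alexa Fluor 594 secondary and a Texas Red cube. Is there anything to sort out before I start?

Put CD68 in another channel, trying Alexa Fluor 647 first. In mouse lung, mKate2 keeps fluorescing after paraffin processing and shares Texas Red filters with Alexa Fluor 594, which can inflate stained area. That is reason to plan for interference in rat liver and check.

Process matched livers with and without the reporter, including retrieval but omitting antibodies. Image both channels at your planned settings. Signal found only in reporter liver reveals interference. Set thresholds against these sections, and save your 594 for another project unless both are blank in Texas Red.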